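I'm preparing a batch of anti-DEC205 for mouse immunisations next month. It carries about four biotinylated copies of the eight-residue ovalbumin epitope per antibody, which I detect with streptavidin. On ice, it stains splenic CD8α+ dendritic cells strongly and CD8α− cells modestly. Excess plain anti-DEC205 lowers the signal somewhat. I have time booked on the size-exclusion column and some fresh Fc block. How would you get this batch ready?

I would test the epitope before using the column. This peptide can attach the conjugate to both subsets even on ice, giving just your pattern. Neither Fc block nor aggregate removal would cure that.

First, couple about four peptides per antibody to an isotype. Titrate it beside your batch and biotinylated, peptide-free anti-DEC205 from 0.3 to 120 nM, and pick a dose below the plateau.

Next comes the deciding experiment. Preincubate cells for 15 minutes with nothing, 100 µg/ml unlabelled anti-DEC205, 15 µM free epitope, or both. The competing peptide must lack biotin, or streptavidin will detect it. From each subset's medians, calculate (unblocked − blocked)/(unblocked − background). Peptide binding predicts that free epitope will remove most isotype staining but only part of your batch's CD8α+ staining. The sizes of these shifts are poorly established, so repeat the experiment.

If that pattern holds, fuse full-length ovalbumin genetically to the antibody, or couple a longer peptide. Look for complete receptor blockade and a nearly blank isotype conjugate, and keep that control in your mouse uptake and priming experiments.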